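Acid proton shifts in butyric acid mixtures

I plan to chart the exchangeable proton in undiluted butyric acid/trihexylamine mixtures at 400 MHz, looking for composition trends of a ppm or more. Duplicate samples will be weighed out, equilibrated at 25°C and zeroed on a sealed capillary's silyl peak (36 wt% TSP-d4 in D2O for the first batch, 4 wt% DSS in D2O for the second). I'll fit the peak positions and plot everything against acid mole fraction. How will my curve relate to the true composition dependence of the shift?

Your curve should closely follow the true composition dependence at the scale you care about. Trends of a ppm or more will be real, and both batches can go on the same plot.

Changing the reference could put a step between batches, but it would be small. The silyl resonances of TSP and DSS normally lie within a few hundredths of a ppm of each other. Going from 36 to 4 wt% also changes the reference's environment and the magnetic susceptibility of the capillary solution, which might bring the offset to roughly 0.1 ppm, or perhaps 0.2. Because the capillaries are sealed, neither reference touches the acid or amine, and that offset stays constant within each batch. It is well short of creating or hiding a 1 ppm trend. As usual with external referencing, the mixtures' own susceptibility adds a smooth offset of roughly a few tenths of a ppm, which also leaves the large features intact.

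With fast exchange, the fitted peak is the population-weighted average for protons in acid dimers, acid–amine complexes and ion pairs. Those environments can differ by several ppm, so expect a substantial and possibly nonmonotonic curve, starting near 12 ppm for neat acid and moving downfield where strong hydrogen bonds dominate. Plot the duplicate means with their spread and note the reference used for each batch. The curve will stop short of pure trihexylamine, which has no exchangeable proton.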